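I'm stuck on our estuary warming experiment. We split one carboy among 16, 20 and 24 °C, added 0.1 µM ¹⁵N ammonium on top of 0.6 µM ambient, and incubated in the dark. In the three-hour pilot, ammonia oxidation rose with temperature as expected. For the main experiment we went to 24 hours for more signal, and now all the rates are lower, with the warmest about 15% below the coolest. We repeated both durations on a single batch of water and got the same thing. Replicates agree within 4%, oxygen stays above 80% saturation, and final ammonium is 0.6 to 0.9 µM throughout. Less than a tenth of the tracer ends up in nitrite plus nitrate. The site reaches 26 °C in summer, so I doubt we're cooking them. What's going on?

Your tracer is most likely being diluted. Microbes take up ammonium and regenerate it unlabeled, so the concentration barely changes while the labeled fraction falls from its initial 14%. Using that starting value underestimates rates, most severely in long, warm incubations. Replicates share this bias and time courses can still look linear, so the 15% drop doesn't establish inhibition.

There are three causes to separate:

1. Dilution would show as lower final ammonium enrichment in warmer bottles. Measure it in any frozen filtrate and recalculate with the time-averaged enrichment, which for exponential decline is (initial minus final) divided by ln(initial/final). If the temperature ordering returns, you have your answer.
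2. Ammonia oxidizers may lose activity during confinement, faster when warm. Hold unspiked water for 21 hours at each temperature, then run a three-hour assay, measuring ammonium before spiking. Rates resembling the pilot rule this out, while depressed rates call for shorter incubations.
3. Labeled nitrite and nitrate may be assimilated, though this is less likely in darkness with ammonium available. Parallel bottles with labeled product would give you a loss correction.

Next run, sample at 0, 3, 6, 12 and 24 hours for concentration and ¹⁵N in both pools. Keep the filters, since particulate ¹⁵N shows where the tracer went.

If you can't measure ammonium isotopes, use the three-hour rates, which already gave enough signal, and report them as apparent rates. You can also run parallel ¹⁵N nitrite bottles at each temperature, matching ammonium and nitrite additions between sets. Dilution of that label gives ammonia oxidation independently of ammonium enrichment, unless oxidation is very slow relative to the nitrite pool. For longer warming exposure, preincubate and add tracer for only the last three hours.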